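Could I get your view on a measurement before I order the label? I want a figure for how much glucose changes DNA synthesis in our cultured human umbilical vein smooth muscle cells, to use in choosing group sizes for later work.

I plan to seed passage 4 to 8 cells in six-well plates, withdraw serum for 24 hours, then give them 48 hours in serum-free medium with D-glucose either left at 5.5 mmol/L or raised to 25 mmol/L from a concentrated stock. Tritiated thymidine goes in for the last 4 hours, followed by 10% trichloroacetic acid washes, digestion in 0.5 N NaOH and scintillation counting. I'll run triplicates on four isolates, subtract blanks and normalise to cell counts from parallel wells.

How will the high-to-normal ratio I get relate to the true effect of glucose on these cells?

I start with what thymidine labelling relies on: cells that salvage thymidine, retain it in acid-insoluble DNA and dilute it with similar endogenous pools in both conditions. Adherent smooth muscle cells suit this well. Glucose could shift those pools, but 5.5 mmol/L already supplies nucleotide synthesis, so I would expect little distortion unless the control medium becomes depleted. That seems unlikely in serum-starved cultures over 48 hours.

Then I wonder about osmolarity. The extra glucose adds about 20 mOsm/kg, roughly 7%. To mislead you, that would have to shift DNA synthesis by a sizeable fraction of the glucose response. Cells readily adjust to so mild a change, and substantial hypertonicity generally slows proliferation, so it is unlikely to explain a stimulation. An arm with 19.5 mmol/L added mannitol would support a later claim of glucose specificity.

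I would order the label. Your ratio should be a reasonable estimate of glucose's effect on DNA synthesis per cell during hours 44 to 48 in serum-free medium, with no large built-in bias. For group sizes, I would use the spread of the four isolates' log ratios and plan for a somewhat smaller effect than you observe.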